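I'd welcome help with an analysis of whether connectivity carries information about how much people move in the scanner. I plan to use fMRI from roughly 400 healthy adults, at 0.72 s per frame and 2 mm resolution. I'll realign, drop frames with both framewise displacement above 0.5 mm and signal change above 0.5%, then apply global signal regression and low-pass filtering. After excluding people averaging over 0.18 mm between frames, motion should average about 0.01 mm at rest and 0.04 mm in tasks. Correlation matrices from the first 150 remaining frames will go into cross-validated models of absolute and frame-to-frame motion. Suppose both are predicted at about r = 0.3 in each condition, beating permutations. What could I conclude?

If the conclusion proved wrong despite cross-validation and permutation tests, the fault would lie in something those checks share with the main analysis. They establish that prediction exceeds chance, but cannot identify what carries it.

One candidate is corrupted frames surviving the 0.5 mm cutoff, especially as removal requires both criteria. However, mean displacements of 0.01–0.04 mm are over ten times smaller than that cutoff, and high movers are excluded. Large jolts should be rare within 150 frames, so a stricter threshold would probably change little. Smaller motion effects can survive any threshold and global signal regression, but these are themselves information about movement. They would undermine a claim about neural activity while leaving the stated question intact.

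A second candidate is the motion measure. At 0.72 s per frame, breathing appears in realignment estimates, partly as real movement and partly through magnetic field changes, and it also affects connectivity. With such small displacements, this contribution could be appreciable. The target should therefore be described as estimated head motion, although predicting absolute motion as well makes rapid respiratory oscillation alone a less likely explanation.

The last candidate is leakage, through the same person or close relatives appearing in both training and test sets, or through feature selection outside the folds. Nothing described indicates this, and grouping by person, or by family where relevant, prevents it. With 400 independent participants, r = 0.3 is well beyond chance variation of roughly 0.05.

The supported conclusion is that, after this preprocessing, connectivity from about 108 seconds of data carries modest information about individual differences in estimated absolute and frame-to-frame motion, at rest and during tasks, even among low movers. This corresponds to roughly 9% shared variance. Whether the information comes from residual artefact, physiology or neural traits associated with moving remains open.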